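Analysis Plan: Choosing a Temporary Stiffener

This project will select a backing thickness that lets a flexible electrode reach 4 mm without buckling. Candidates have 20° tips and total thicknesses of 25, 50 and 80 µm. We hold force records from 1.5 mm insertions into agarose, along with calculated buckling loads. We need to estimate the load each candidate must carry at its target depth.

We will establish what generates the load before comparing it with buckling limits. Thickening can turn a straight crack, with nearly level force, into conical cracks that compress the gel and raise the slope tens of times. The 80 µm candidate could show either mode. Even sharp probes can meet severalfold higher force at depth, so extending the shallow curves is unreliable.

1. We will pilot every candidate to 4 mm, sizing the load cell generously above the largest force.

2. We will film cracks using DiI at 2 mg/mL in ethanol, recording true penetration and any mode switches.

3. For each trial, we will calculate φ = Ke/Ki, the slope after puncture over the slope before it. Values above about 0.3 will count as conical only when images agree.

4. We will measure withdrawal force to assess friction or adhesion.

5. We will summarize modes separately and require a buckling margin above each candidate's highest load.

Because laboratories disagree, anyone applying this plan should confirm the behavior locally. Selection will remain provisional, as these modes are unconfirmed in living brain.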